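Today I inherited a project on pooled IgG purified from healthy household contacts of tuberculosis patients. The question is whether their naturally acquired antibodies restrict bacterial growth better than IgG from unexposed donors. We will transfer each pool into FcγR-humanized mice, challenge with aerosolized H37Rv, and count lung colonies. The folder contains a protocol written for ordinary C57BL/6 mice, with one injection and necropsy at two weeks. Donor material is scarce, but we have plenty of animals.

Before spending that IgG, I need to know how infection develops in these recipients. Despite their C57BL/6 background, humanized mice can have lower lung counts at two weeks without any treatment, reaching wild-type levels around week four. Low control counts could conceal a useful donor pool. The evidence comes from one laboratory using Erdman, so I should check it with H37Rv in our colony.

I will expose untreated mice of both strains in one aerosol run and harvest seven or eight per strain at two, three and four weeks. I want the earliest date when humanized counts approach wild-type counts and comfortably clear the detection limit.

Meanwhile, I will pencil in day 21, with IgG given the day before challenge and again on day 10 to maintain exposure. Anti-human responses generally take four to five weeks to rise, though I will compare baseline and terminal sera.

Pooled IgG may protect only modestly. Each group needs about 16 × (SD/difference)² animals, using the humanized pilot SD and the smallest worthwhile reduction, both in log10 colony-forming units.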